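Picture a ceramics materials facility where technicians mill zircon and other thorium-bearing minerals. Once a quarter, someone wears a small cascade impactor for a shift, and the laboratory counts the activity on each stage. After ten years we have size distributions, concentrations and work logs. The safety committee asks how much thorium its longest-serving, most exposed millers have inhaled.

These numbers come from occasional shifts, extended to colleagues using an assumed breathing rate. Dust missed by the inlet, personal habits and heavy exertion go unrecorded, so intake can be severalfold higher. Verify those things, but above all, measure the millers themselves. Where detectable, measure lung thorium or repeated 24-hour urinary excretion. Subtract unexposed controls' background, then divide by the ICRP prediction for inhaling 1 Bq/day of slowly dissolving dust of that size throughout their service. You now have daily intake. Compare matching years, and reassess anyone whose estimates keep disagreeing.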